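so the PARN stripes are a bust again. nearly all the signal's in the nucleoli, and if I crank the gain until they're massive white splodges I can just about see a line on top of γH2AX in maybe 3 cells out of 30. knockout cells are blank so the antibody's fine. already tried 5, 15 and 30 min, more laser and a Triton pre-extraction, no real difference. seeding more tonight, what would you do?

I'd give 40 nM actinomycin D (50 ng/mL) for an hour before striping. Inhibiting polymerase I should shift PARN into the nucleoplasm, dimming the nucleoli and freeing protein to reach the damage. Keep the dose low, since inhibiting polymerase II can impair recruitment.

1. Seed tonight for dishes with and without drug, plus a knockout control. Release varies between proteins, so include an unirradiated pair to check that PARN moves and γH2AX stays low. Add 10 µM BrdU if you normally presensitise.
2. Stripe at your original power with the drug present, avoiding nucleoli, and collect at 10 and 30 minutes.
3. Fix in 2% paraformaldehyde for 15 minutes and stain. Measure PARN within the γH2AX track against neighbouring nucleoplasm in every cell, excluding nucleoli.

If PARN won't move, add RNase A to the pre-extraction, since Triton alone leaves RNA-bound protein behind. Make CSK with 10 mM PIPES pH 7.0, 100 mM NaCl, 300 mM sucrose and 3 mM MgCl2. Add 0.7% Triton and 0.3 mg/mL RNase A just before use. Extract twice for 3 minutes at room temperature, with and without RNase, rinsing with PBS after each. Pipette against the wall because the cells lift easily, and coat the glass with poly-L-lysine tonight.

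If the nucleoli stay bright, try fresh RNase and a slightly longer digestion. If they clear but there's no stripe, PARN is either barely recruited or held there by RNA. I'd then switch to live imaging of GFP-PARN, which also catches recruitment that's over before 5 minutes, or PARN/γH2AX proximity ligation with your knockout as the control. I wouldn't count the 3 in 30 as a positive yet.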